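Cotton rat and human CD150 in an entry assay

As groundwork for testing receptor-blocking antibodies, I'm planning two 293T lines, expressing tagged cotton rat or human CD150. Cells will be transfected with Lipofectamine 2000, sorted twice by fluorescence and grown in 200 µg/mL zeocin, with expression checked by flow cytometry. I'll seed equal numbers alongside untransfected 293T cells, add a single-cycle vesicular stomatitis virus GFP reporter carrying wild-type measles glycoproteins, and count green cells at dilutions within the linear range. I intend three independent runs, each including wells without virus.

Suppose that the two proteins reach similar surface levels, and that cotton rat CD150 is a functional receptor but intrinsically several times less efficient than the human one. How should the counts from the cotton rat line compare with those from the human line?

Each green cell requires a particle to bind, fuse and express GFP, so I'd look for losses or gains along that route. At entry, wild-type measles glycoproteins make little use of the CD46 on 293T cells, leaving CD150 as the main way in. Residual VSV G could bypass it, but would have to contribute a sizeable share of the cotton rat count to hide the difference. Your untransfected wells measure that background.

Very abundant receptor could also compensate for inefficient binding. That may narrow the gap, but erasing it would require both lines to be near saturation, which nothing here suggests.

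After entry, transfection, sorting or zeocin might have altered the cells' ability to express the reporter. That would need to differ severalfold between two identically treated lines. Lipofection effects fade during expansion, sorted pools average out clonal quirks, and VSV expresses GFP strongly enough that modest changes in brightness barely affect counts. Your no-virus wells cover any fluorescence from the tag, and the single cycle prevents spread from amplifying small differences.

Expect the cotton rat line to give several times fewer green cells than the human line at the same dilution, while staying clearly above untransfected cells. Compare the counts after subtracting that background.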